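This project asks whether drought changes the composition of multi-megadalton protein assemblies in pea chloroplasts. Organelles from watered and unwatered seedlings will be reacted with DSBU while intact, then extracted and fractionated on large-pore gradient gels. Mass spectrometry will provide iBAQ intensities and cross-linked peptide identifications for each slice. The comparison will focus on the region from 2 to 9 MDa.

The main analysis will use SDS extracts, because solubilization limits recovery once chloroplasts are cross-linked. Digitonin would probably miss much of the target material in both groups, and dodecyl maltoside favors species under 2 MDa. We will depend on covalent linkage to keep assemblies joined.

Suspensions at 0.3 µg chlorophyll per µL will receive 1 mM DSBU for two hours, followed by 1% SDS for 20 minutes, both at room temperature. After clearing at 20,000 × g for two minutes, we will load the equivalent of 20 µg chlorophyll. The cathode buffer will contain 0.1% SDS, and no Coomassie will be added to it or to the samples.

This choice rests on sparse evidence from Arabidopsis. A pea pilot will therefore compare detergents and titrate DSBU from 0.5 to 5 mM at fixed detergent concentration, judged by summed iBAQ and cross-links per target slice.

Each watering group will have an SDS control without cross-linker. Differences will be described by apparent mass, with no claim about native structure or activity.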